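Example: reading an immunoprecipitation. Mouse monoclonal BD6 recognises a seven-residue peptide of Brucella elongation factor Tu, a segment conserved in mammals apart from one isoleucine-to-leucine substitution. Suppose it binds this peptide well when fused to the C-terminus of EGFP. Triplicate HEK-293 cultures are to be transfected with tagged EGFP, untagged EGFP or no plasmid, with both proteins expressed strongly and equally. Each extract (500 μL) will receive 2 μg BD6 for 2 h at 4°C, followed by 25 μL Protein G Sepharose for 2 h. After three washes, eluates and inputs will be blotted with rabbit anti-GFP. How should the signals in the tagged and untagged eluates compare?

The antibody sets the capacity of this experiment. Two micrograms of IgG is about 13 pmol, giving 27 pmol of binding sites, or roughly 50 nM in 500 μL. That can hold at most about 0.7 μg of EGFP. Strong expression in a few million cells should supply roughly 5 to 50 μg, or 200 to 2,000 pmol, so tagged protein will be in excess. The Protein G beads can bind hundreds of micrograms of IgG, and two hours for each step is ample.

The host's mitochondrial elongation factor Tu is a possible competitor, since an isoleucine-to-leucine change may not abolish recognition. At roughly a million copies per cell, however, it would contribute only about 3 to 10 pmol. Even if it were fully extracted, with its epitope exposed and bound equally well, it would take only a few percent of the sites. Seriously reducing recovery would require it to be much more abundant or to bind far more tightly than the tag, and neither is likely. Any that is captured will be invisible to anti-GFP and gives untagged EGFP no route onto the beads. Cross-reactivity could affect eluate purity, but should not change this comparison.

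Eluted BD6 light chain, at about 25 kDa, runs near EGFP and could appear if the anti-rabbit secondary cross-reacts with mouse IgG. Any such band should be weak with a cross-adsorbed secondary and would be identified by the no-plasmid eluate.

The tagged eluate should therefore show a strong band at about 28 kDa in all three replicates, while the untagged eluate shows nothing or a faint trace of carryover. The two transfected inputs should be equally strong, and the no-plasmid samples should have no GFP band. This would demonstrate tag-dependent precipitation. Much of the tagged protein will remain unbound because the antibody is limiting, which does not indicate poor binding.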